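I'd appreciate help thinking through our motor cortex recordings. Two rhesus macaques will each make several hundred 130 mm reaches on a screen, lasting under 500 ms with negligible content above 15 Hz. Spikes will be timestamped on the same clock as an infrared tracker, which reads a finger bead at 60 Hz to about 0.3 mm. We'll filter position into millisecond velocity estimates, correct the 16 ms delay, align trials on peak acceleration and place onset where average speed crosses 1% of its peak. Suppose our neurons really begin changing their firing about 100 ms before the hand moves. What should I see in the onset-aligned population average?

Let me follow the movement from the finger to time zero. The tracker samples every 16.7 ms, which sounds coarse, but 60 Hz captures content up to 30 Hz, so essentially nothing in these reaches is lost and interpolation is legitimate. The clock is shared and the 16 ms delay is corrected. Smoothing could spread movement backwards, but a filter that preserves the movement's band with little ringing should shift onset only slightly, far short of 100 ms.

Next, position noise becomes velocity noise. I estimate a peak speed of roughly 500 to 700 mm/s, putting the threshold near 6 mm/s. If the 0.3 mm is all random jitter, filtered single trials carry roughly 10 mm/s of noise, but several hundred trials reduce that below 1 mm/s. I would average signed velocity along the reach direction, since averaging magnitudes leaves a positive noise floor that could exceed the threshold. Done that way, the crossing is well resolved and falls roughly 10 ms after a smooth reach truly starts.

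Finally, the spikes inherit the alignment on peak acceleration. Reaches vary in how long they take to reach that peak, so the earliest starters pull the average speed's first rise forward. They also pull the first change in average firing forward, so the effects partly offset. I would expect a residual of roughly 10 to 20 ms, which blurs the lead without erasing it.

I therefore expect the population average to leave baseline about 100 ms before your marked onset, give or take roughly 20 ms, and to be changing clearly by time zero. The departure will be rounded, and probably upward overall, although neurons that decrease their firing will reduce its size. Your method should recover the lead you have supposed.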